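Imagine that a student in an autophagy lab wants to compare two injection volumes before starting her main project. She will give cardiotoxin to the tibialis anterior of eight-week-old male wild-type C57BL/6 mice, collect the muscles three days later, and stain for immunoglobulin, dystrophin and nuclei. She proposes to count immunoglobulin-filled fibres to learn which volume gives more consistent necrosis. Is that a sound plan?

Her count assumes that a fibre which admits immunoglobulin has died, so let us recall when that assumption gets us into trouble. In Atg16L1 hypomorphs, which have reduced autophagy, most fibres outside the lesion contain immunoglobulin on day 3. Even their dystrophin is displaced. Yet they keep their size, shape and peripheral nuclei, and no infiltrate surrounds them. By day 6, the region is free of immunoglobulin and dystrophin is at the surface again. We think those fibres survive, although that is an inference from looking at different animals' sections, without counts. In such mice, you would tally them separately and check the region on day 6 against uninjured mutants before declaring them dead.

Now, which animals is she using? They are all wild-type, and injured wild-type muscle has no such leaky zone on day 3. The conventional count suits her experiment.

Here is how she does it. She cuts cross-sections at a matching level in each muscle and stains them together, with uninjured tissue to show the background. She includes a secondary-only control for the dystrophin stain. She has a colleague code the slides, then images each whole section with the same settings, because an injection does not damage a muscle evenly.

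She scores every fibre containing immunoglobulin as necrotic, taking displaced dystrophin as support. She divides that number by all the fibres in the section and multiplies by one hundred. After averaging sections to get one value per mouse, she breaks the code and compares the mean and the spread for the two volumes.

She needs neither an extra scoring category nor a day-6 cohort to answer her question. Tell her to go ahead as proposed and choose the volume that gives an adequate lesion with less variation between mice.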